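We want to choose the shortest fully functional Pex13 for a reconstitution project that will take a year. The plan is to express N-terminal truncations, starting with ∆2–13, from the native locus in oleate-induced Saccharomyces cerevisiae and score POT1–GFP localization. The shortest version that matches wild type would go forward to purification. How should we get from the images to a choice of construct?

The choice depends on what a normal image can establish.

1. An image shows where cargo has ended up after hours of import. Once nearly all of it is inside peroxisomes, extra import capacity changes little.

2. As a simple illustration, let capacity be e × C, where C is the amount of the carrier Pex7 and e is how effectively it is used. The image looks normal whenever e × C meets the demand, D.

3. Two normal images therefore show only that both strains meet D. They do not show that e is equal. To separate the strains, C must fall until the weaker one misses D while wild type still meets it.

4. For ∆2–13, which removes the KPWE motif, a roughly tenfold reduction does this. In oleate-induced yeast, the mutant looks normal at native Pex7 but has a pronounced PTS2 defect at the lower level, where wild type still imports. Poor recycling is the likely cause, but the argument doesn't depend on it.

5. To lower C, insert a tetracycline-responsive riboswitch immediately before the PEX7 start codon. Induce for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40 with 250 µM tetracycline.

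6. The comparison requires equal C, so blot the same cultures for Pex7 carrying one C-terminal FLAG tag. Image mutant and wild type together at both levels, using RFP–FOX2 to check that PTS1 import persists.

7. Carrier distribution offers a second readout. At native expression, clear lysates at 2,000g, pellet membranes at 20,000g, solubilize, immunoprecipitate Pex7–FLAG and compare pellet with total. The deletion enriches Pex7 in the pellet. Removing Pex18 and Pex21 abolishes that enrichment, whereas removing Pex5 and Pex9 changes little.

Selecting on native-level images would thus commit the project to a defective protein. Keep residues 2–13, and accept other truncations only if they match wild type at low Pex7 and in the pellet.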